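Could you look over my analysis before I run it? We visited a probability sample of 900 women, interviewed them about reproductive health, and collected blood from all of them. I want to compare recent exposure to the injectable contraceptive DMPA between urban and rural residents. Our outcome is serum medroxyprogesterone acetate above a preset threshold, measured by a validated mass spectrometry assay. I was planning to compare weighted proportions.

Go ahead with the weighted proportions, and report their difference with a confidence interval that reflects your sampling design. Undercounting arises when women must volunteer what they use. Naming each method can then uncover substantial modern use, sometimes doubling injectable and implant reports. Modern gains can rival traditional gains when all methods count, and tend to exceed them under most-effective-method coding. That evidence is mixed, so pilot such prompts if you later rely on interviews. Your assay detects the drug whatever a woman says, so this comparison needs no reporting correction.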